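How can accurate counting give the wrong answer? Immunologists classify helper T cells by surface proteins, and one combination usually signifies a conventional cell in blood. In breast tumours, it also appears on cells resembling immune suppressors, possibly in mid-conversion. Keep the old category, and their properties get entered under the wrong name. Any identifying badge may have unexpected wearers somewhere new.

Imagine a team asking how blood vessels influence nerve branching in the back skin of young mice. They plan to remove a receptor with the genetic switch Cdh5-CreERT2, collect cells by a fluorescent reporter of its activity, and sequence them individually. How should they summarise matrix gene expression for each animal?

Averaging everything fluorescent would again treat one badge as one identity. The badge here is VE-cadherin, the adhesion protein encoded by Cdh5, and its unexpected wearers are perineurial cells, which encase nerves. They trip the switch too, and may supply roughly a seventh of the collection. Receptor loss can alter their matrix production and nerve branching, both of which would be blamed on vessels.

The team should separate cell types before averaging, recognising perineurium by Krt19, Slc2a1, Itgb4 and Perp without the vessel gene Pecam1. That shows where expression changes, but any nerve defect still belongs to "Cdh5-expressing cells". Choosing between vessel and casing takes another switch that reaches only one of the two, such as Krt19-CreERT for perineurium.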